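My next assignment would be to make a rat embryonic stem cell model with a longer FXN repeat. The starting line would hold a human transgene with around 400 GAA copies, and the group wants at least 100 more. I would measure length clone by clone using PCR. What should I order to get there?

Gains of that size follow a double-strand break beside the repeat, at least in mouse embryonic stem cells. There, wild-type Cas9 adds some 100–240 copies in a few percent of clones, and the majority do not change. The nickase tempts me because it spares flanks, but it gives no detectable expansion of that tract. Rat cells are an extrapolation, and findings differ among labs anyway, so I must measure my yield before scaling up. I will order wild-type Cas9 and a guide cutting 13 bp downstream, and allow for screening 300 clones.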